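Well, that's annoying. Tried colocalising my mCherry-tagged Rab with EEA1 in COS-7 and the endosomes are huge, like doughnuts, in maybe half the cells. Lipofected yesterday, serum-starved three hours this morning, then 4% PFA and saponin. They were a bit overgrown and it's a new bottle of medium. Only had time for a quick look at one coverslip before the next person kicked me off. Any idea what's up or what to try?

My bet is Rab overexpression, especially if it's Rab5 or a close relative, which drives early endosome fusion. Half the cells could simply be your transfected half. Check the plasmid too, since Rab5 Q79L gives exactly these doughnuts.

On the same coverslip, compare EEA1 in bright, dim and mCherry-negative cells. If size follows brightness, use a quarter of the DNA, topped up with empty vector, fix at 12 to 16 hours and image dim cells. If that fails, try a weaker promoter or stain the endogenous Rab.

If negative cells have doughnuts too, suspect lipofection stress, then starvation or the medium. Compare mock-transfected and untreated cells, with and without starvation, at about 60% confluence, and include the old medium if you have any.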